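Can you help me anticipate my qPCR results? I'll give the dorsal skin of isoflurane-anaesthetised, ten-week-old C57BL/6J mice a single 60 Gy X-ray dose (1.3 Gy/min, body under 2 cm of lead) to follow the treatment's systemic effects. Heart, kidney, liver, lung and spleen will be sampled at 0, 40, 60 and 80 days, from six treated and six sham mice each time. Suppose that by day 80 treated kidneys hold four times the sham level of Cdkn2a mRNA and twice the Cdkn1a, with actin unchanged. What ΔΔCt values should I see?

Let's start with the arithmetic. We take ΔCt as target Ct minus actin Ct, then subtract the day-80 sham ΔCt from the day-80 treated ΔCt. If product doubles each cycle, relative expression is 2^(−ΔΔCt), so each doubling of transcript brings the threshold one cycle earlier.

Now suppose the shams and actin look fine, yet we reach the wrong conclusion. What could they have missed? A 60 Gy dose will probably produce a lasting skin wound, and its inflammation could raise these markers in distant organs. Shams have no wound, so they cannot separate that from something unique to radiation. But we are following the treatment's systemic effects, and the wound is one route by which the treatment acts. Even if it explained the whole rise, our comparison would hold. We would need a matched non-radiation wound only to claim that the response is specific to radiation.

Working further back, we reach the roughly 46-minute exposure. Could the kidneys have been irradiated directly? They would probably need a dose on the order of grays, several percent of the skin dose, to show such a lasting change. With a typical kilovoltage animal irradiator, transmission through 2 cm of lead is negligible. Scatter around the edges should also be well below that level with the body properly covered, so this is an unlikely explanation.

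We should therefore see a ΔΔCt of about −2 for Cdkn2a and −1 for Cdkn1a, with the day-80 shams averaging zero. With equal input and unchanged actin, treated kidneys will cross threshold about two cycles earlier for Cdkn2a and one cycle earlier for Cdkn1a. That would indicate increased senescence-associated transcripts in the kidney after skin irradiation, although it does not fix the values for other organs or earlier times.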